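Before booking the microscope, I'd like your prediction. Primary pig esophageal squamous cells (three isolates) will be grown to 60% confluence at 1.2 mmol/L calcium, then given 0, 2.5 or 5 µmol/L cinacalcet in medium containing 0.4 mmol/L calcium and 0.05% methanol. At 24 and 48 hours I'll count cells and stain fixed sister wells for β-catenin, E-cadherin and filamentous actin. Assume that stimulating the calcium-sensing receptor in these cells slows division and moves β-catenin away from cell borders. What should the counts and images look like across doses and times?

Your cells undergo two changes together, the drug and the fall from 1.2 to 0.4 mmol/L calcium. Lower calcium can loosen cadherin contacts and alter growth, but your zero-dose wells get the same switch and the same methanol. That shared effect would spoil the comparison mainly if it stopped growth or stripped the borders in controls. Squamous cells generally grow well at 0.4 mmol/L and retain junctions, with wholesale loss expected nearer 0.1 or below. Lower calcium may make contacts more sensitive to the drug, but the difference from vehicle would still be a drug effect.

Cinacalcet also needs some extracellular calcium, because it sensitises the receptor. Micromolar doses shift that sensitivity substantially, so 0.4 mmol/L should allow a response while keeping baseline activation low.

One thing that won't cancel is density. Vehicle wells will become more crowded, which itself strengthens border staining. This could exaggerate the difference at 48 hours, but at 60% starting confluence there should be plenty of touching cells in every group. Scoring only actual contacts in similarly packed areas deals with most of it.

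On your assumption, expect the highest counts in vehicle, fewer at 2.5 µmol/L and the fewest at 5 µmol/L. The gap should be modest at 24 hours and clearer at 48, unless controls reach confluence early, and the two doses may look similar if the response saturates. Slower division should leave counts at or above their starting value. Vehicle cells should show continuous β-catenin and E-cadherin outlines with cortical actin. Treated cells should show weaker, broken β-catenin borders and more cytoplasmic signal, most clearly at the higher dose and later time, without necessarily showing nuclear accumulation. E-cadherin will probably become patchier and cortical actin less orderly, although those changes follow less directly from your assumption. I would book both time points.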